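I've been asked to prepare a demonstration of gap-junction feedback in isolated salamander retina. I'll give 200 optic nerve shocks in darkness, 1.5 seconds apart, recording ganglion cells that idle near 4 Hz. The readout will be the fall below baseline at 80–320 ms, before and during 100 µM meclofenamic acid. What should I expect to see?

This credits a circuit with a response to massed stimulation, which can mislead if the stimulus produces the same response by changing the cells themselves. That is the difficulty with the brief excitation after a nerve shock. It survives gap-junction blockade and may partly reflect intrinsic excitability, even when antidromic spikes are absent and bath shocks do nothing.

To be caught that way, though, I would have to be counting the extra spikes in the first tens of milliseconds. I'm measuring the later suppression, which in salamander does depend on gap junctions, probably through coupled inhibitory amacrine cells. At 4 Hz, there is enough background firing to reveal it.

I expect suppression in a subset of cells, and its disappearance under the drug in most of those. I'll run the demonstration as written and read that loss as evidence of feedback through coupling.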